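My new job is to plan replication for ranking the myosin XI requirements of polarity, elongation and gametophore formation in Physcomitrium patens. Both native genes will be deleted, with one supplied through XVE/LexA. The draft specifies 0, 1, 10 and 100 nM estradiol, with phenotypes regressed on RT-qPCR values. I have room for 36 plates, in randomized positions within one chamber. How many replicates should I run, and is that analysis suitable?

Shelf-to-shelf variation would be most people's first thought, but randomized positions keep it from biasing the comparison. I am more uneasy about investing in repeats before knowing where the changes occur. Replication sharpens the points already chosen and tells me nothing about the spaces between them. If several thresholds share one space, more repeats just make a false tie more convincing.

Nine plates at each of these four doses could do exactly that. With ROP2 under the same switch, polarity, tip growth and gametophores can all return below 1 nM, some only a doubling apart. The cause isn't known, and myosin may differ, but I could end up reporting equal requirements for three unequal processes. Regression wouldn't save me if the informative samples sat near the transcript detection limit.

So I'll spend nine plates on a pilot at 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and 1 µM, and nine on matching wild type. I'll score cells at five days and gametophores at four weeks, after transfer to ammonium-free medium. If the micromolar plate adds expression or rescue, I must cover 1 nM to 1 µM next. Only then will I run four replicates of nine doses around the transitions. The analysis will rank phenotypes by the dose at which they appear, with RT-qPCR showing how near the plateau comes to the two native genes combined.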